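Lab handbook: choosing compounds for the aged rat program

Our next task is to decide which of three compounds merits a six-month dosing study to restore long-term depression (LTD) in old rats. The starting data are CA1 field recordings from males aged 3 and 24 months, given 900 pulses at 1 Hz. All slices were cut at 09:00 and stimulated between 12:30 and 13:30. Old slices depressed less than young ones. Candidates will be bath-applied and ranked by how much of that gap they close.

Those trains fell only about four hours after dissection. At that stage LTD is still emerging, more slowly in old slices, which may show half the young response or less and then nearly catch up untreated. A compound could win by closing a gap that would have closed anyway. Establish that there is lost capacity before ranking anything.

1. **Count from dissection.** Neither a quiet baseline nor a shared timetable shows that both ages are ready.
2. **Incubate for five hours or more at 28–30°C.** Use carbogenated solution with (mM) NaCl 124, KCl 3.5, CaCl₂ 2.5, MgSO₄ 1.5, NaHCO₃ 26.2, NaH₂PO₄ 1.2 and glucose 11. This keeps calcium/magnesium above 1.5. A ratio of 1 makes LTD late and small.
3. **Record submerged at 25–28°C in the same solution.** Give at least 10 minutes each to stabilization and baseline, so drift is not scored as depression.
4. **Induce at 5–7 hours.** For a 09:00 dissection, that means 14:00–16:00, or roughly two slices per rig. Rotate ages and treatments through the slots, because later slots favor LTD.
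5. **Score consistently.** LTD (%) is 100 × (1 − slope at 30–40 minutes post-train / baseline slope).
6. **Verify the plateau before screening.** Our window is borrowed from one laboratory, so chart untreated pilot slices over time and require both ages to level out. Fit an age-by-time interaction, nesting slices within animals. Confirm NMDA receptor dependence by blocking with 80 µM D-APV.
7. **Probe the early gap in separate slices with 100 µM D-serine.** Rescue suggests weak co-agonist site activation. Leave it out of routine solutions, since it can push late aged LTD above young levels.
8. **Rank compounds for restoring capacity only if a gap persists.** Otherwise, reconsider the dosing study. Document 3–5 and 5–7 hours separately, since it is unknown which better reflects the living brain, and waiting might mask a real deficit.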